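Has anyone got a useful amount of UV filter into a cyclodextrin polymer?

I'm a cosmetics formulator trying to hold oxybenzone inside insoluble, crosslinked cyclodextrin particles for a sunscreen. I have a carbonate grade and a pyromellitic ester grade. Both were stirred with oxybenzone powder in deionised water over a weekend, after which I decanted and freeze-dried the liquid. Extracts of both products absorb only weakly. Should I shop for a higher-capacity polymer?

You haven't really measured their capacity yet. Oxybenzone is almost insoluble in water, so the particles met very few free molecules, and decanting left the settled particles behind. Having plenty of guest in solution seems to count for more than water's push into the cavities, perhaps because the gaps between crosslinks hold it too.

Try absolute ethanol and harvest by filtration. An order-of-magnitude improvement is possible, although the evidence is slim and may not transfer to oxybenzone. Spot-test both grades first, since pyromellitic networks can become unusably sticky in ethanol.

For every 20 mL of solvent, fully dissolve 200 mg oxybenzone and add 100 mg polymer. Stir in a foil-wrapped flask at ambient temperature for 48 hours, filter, and dry the cake for around three days at 25 °C. Repeat with water and 50% ethanol, always keeping the same fraction.

To compare them, extract 20 mg in 10 mL ethyl acetate with an hour's sonication and overnight stirring. Read the absorbance and calculate 100 × oxybenzone mass / polymer mass. Loose crystals count too, especially in the water batch, so check microscopy, spectra and release against a simple blend.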